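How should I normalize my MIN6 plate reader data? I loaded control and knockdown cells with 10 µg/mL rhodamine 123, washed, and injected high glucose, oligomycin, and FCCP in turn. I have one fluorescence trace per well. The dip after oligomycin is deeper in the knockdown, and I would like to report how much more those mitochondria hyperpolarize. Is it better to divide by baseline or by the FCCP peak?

Neither will make that dip interpretable. A well reports mitochondrial plus cytosolic light, and reading it as potential assumes that quenching fixes the mitochondrial share. In insulinoma cells, oligomycin can reduce that share directly. It makes up roughly nine tenths or more of cellular fluorescence, so losing a few percent resembles substantial dye uptake from the cytosol. Rescaling cannot separate the two, and tight replicates or a healthy FCCP peak offer no protection.

Leave the oligomycin step in these plates uninterpreted, and repeat it on a microscope that resolves nuclei and mitochondria. Spatially high-pass filter the movie to isolate mitochondria, then use its maximum projection over time to find nuclear areas they never visit. Read those areas from the unfiltered images as background-subtracted F/F₀. This follows cytosolic dye and should climb with FCCP.

Follow the filtered mitochondrial intensity too. If it dips while nuclei hold steady, you have no evidence of hyperpolarization. Even a nuclear difference between your lines could reflect mitochondrial content or starting potential, so confirm it with calibrated, nonquenching TMRM.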